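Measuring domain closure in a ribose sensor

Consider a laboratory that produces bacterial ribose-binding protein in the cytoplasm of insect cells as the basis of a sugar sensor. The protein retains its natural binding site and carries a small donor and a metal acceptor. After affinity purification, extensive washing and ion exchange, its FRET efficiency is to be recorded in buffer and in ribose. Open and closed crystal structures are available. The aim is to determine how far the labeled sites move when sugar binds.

An intact binding pocket has been exposed to the host's metabolites throughout expression, so sugar-free buffer does not guarantee an empty protein. Maltose-binding protein illustrates the danger. It can emerge from mammalian cells closed despite washing and ion exchange, apparently retaining a host ligand, even though it holds maltose only with micromolar affinity. The evidence is limited and the ligand unknown. For another protein and host, carryover is a possibility to test. If present, it would erase the apparent motion.

First, prepare two labeling pairs, one that shortens on closure and one that lengthens. In each condition, measure the ratio of donor fluorescence with acceptor to that without. Obtain the same ratio for a construct lacking the acceptor site, and calculate E = 1 − (sample ratio/control ratio).

Second, titrate ribose. Opposite, saturable changes of roughly the predicted size justify assigning the open structure, and no mutation is needed. If both pairs read closed and neither responds, suspect an occupied pocket before faulty probes.

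Third, in that event, weaken the pocket by replacing a residue that contacts the sugar. In maltose-binding protein, W340A serves this purpose, but the ribose protein needs its own substitution. Where the natural pocket must be kept, try bacterial expression or unfolding and refolding.

Fourth, titrate again and choose a concentration from occupancy = [L]/(Kd + [L]). Weaker pockets need much more ligand. W340A, with a Kd near 280 µM, needs about 10 mM maltose to reach 97%. Every new preparation must pass the switching test.

Finally, convert efficiencies to distances. A modestly compressed change can reflect distance heterogeneity, so average E = 1/[1 + (r/R₀)⁶] over a Gaussian distribution and solve for its mean. For short linkers, assume a full width at half maximum of 8 Å and check 6–9 Å. This correction cannot recover a missing response.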